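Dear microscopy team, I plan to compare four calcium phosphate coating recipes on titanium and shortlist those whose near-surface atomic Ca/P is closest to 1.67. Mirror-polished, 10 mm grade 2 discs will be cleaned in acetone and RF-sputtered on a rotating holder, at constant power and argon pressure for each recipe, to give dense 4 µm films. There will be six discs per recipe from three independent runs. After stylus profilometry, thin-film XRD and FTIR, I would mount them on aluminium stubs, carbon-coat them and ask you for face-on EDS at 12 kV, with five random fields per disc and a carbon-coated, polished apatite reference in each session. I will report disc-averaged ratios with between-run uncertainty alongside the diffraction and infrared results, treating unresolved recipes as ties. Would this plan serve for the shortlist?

The first question is where the electrons travel once they enter the coating. At 12 kV in dense calcium phosphate, a rough estimate of their range is 1 to 2 µm, and the useful X-rays arise from somewhat shallower depths. They should therefore stop well within a 4 µm film, making titanium excitation and substrate backscatter negligible. Ordinary bulk corrections apply, and profilometry will expose any unexpectedly thin deposit. The beam energy is also about three times the calcium K edge, so both elements are adequately excited.

On the way out, phosphorus X-rays are absorbed more strongly than calcium X-rays, so roughness or porosity could distort the ratio. Dense films on mirror-polished discs, however, closely match the geometry of the polished apatite reference. Carbon coating and normal grounding to the stub control charging, while coating the reference makes the small absorption by carbon largely cancel.

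The material could also change before or during measurement. Sputtering can deplete phosphorus, but that is a real recipe difference which the comparison should capture. No aqueous step follows deposition, so selective dissolution is not expected, and the preceding diffraction and infrared measurements should leave the composition intact. An intense stationary beam can damage calcium phosphates, particularly amorphous ones, but acquisition over fields spreads the dose, and loss of water alone would not change Ca/P.

Interpretation is the remaining concern. The result represents roughly the outer micrometre, which reasonably counts as near-surface for this purpose. A ratio of 1.67 does not prove that a film is hydroxyapatite, but the shortlist makes no such claim, and XRD and FTIR supply the structural context. Differences of a few percent may be unresolved, which the session reference, between-run uncertainty and allowance for ties already accommodate.

The plan should serve for the shortlist and can go ahead as written. The risk of a misleading ranking appears low, and confidence is high because the films are flat, dense and comfortably thicker than the sampled depth.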